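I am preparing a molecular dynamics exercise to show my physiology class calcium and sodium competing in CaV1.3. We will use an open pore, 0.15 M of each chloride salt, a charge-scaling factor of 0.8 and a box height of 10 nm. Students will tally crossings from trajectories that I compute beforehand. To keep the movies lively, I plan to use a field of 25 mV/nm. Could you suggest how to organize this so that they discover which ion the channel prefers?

Your field works out to 200 mV effective, from 0.8 × 25 mV/nm × 10 nm. At that voltage a charge-scaled CaV1 pore lets the two ions through about equally, so your students could well conclude that it has no preference. At 100 mV, calcium leads by tens to one. It sits in the filter and obstructs sodium, and the stronger field possibly loosens that obstruction.

Halve the field to 12.5 mV/nm and compute several tens of microseconds in advance. As a planning guide, allow for a few calcium passages each microsecond and only one sodium passage in about ten microseconds. Make the movies lively by speeding up playback, keeping every crossing so that the tally stays fair.

Give each group a different segment, then pool their counts and calculate a confidence interval. Explain that the scarce sodium events make the ratio rough, and that it describes this model at 100 mV, with the physiological preference likely to be stronger. Build the exercise around the long 12.5 mV/nm trajectories.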